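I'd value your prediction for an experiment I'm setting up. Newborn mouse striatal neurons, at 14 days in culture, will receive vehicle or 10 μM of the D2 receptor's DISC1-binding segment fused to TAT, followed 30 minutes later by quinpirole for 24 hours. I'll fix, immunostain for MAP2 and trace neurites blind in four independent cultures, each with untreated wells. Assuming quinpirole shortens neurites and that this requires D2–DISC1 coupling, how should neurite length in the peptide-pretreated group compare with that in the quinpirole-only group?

The TAT tag catches my eye, since it's strongly cationic and only the peptide group receives it. Could it blunt quinpirole's effect by itself? It would have to interfere substantially with D2 signalling or drive neurite growth, and I have little reason to expect either at 10 μM, an ordinary working concentration. Any toxicity would tend to shorten neurites, working against a rescue. Meanwhile, the receptor segment has a 30-minute head start to enter cells and compete for DISC1, blocking the coupling you assume is required. So I'd expect longer neurites with peptide pretreatment than with quinpirole alone, approaching the untreated wells if the block holds through the 24 hours.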